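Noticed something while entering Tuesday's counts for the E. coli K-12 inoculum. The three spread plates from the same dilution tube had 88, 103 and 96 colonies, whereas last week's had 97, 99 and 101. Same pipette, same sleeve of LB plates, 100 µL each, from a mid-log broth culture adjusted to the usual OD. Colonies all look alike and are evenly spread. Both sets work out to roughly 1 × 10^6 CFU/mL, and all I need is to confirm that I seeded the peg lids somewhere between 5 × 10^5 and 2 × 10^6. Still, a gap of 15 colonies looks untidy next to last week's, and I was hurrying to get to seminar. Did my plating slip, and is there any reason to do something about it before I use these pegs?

Your plating is fine, and you can use the pegs. With about 96 colonies per plate, random sampling alone gives a standard deviation of about 10, the square root of the count. Yours is 7.5, so last week's set was just unusually tight.

Even your lowest and highest plates correspond to about 0.9 and 1.0 × 10^6 CFU/mL, comfortably inside your window. Record 9.6 × 10^5 and carry on. For future runs averaging 100 colonies, individual plates between about 80 and 120 are ordinary scatter.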